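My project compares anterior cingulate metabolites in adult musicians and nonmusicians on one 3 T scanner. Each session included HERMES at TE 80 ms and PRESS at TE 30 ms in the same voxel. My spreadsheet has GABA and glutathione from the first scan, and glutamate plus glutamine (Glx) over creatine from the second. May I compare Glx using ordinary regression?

Yes. Concern arises when Glx comes from HERMES itself, where the sum estimate usually has greater relative spread among adults than the GABA difference estimate, may reflect linewidth, and, like the difference, matches PRESS rankings poorly. Reports on that are mixed, so check against your PRESS values if you ever use those estimates.

Your Glx already comes from short-TE PRESS, so proceed as planned. Inspect spectral quality in both groups, regress Glx/creatine on group with linewidth and your prespecified covariates, and report the group difference with its confidence interval.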